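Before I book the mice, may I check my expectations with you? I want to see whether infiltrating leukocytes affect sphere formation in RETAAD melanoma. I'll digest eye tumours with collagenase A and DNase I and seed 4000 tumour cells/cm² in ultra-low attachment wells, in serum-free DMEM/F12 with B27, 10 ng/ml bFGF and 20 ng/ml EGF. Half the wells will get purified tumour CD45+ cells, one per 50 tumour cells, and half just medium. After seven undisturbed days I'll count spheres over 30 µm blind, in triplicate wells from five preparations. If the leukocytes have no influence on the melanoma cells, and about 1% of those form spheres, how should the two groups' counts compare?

Let's follow one square centimetre from seeding to counting. We put in 4000 tumour cells, and at 1% we get about 40 spheres. Both groups come from the same digest, so any losses or enzyme damage are shared. The treated wells also receive 80 leukocytes, and we need to ask where those end up.

Could they become spheres themselves? An object over 30 µm needs very roughly ten to twenty cells, or somewhat fewer large macrophages. Even if nearly every leukocyte survived and joined a leukocyte-only clump of just the right size, we would gain only around four to ten objects. In practice they start scattered among fifty times as many tumour cells, and the medium supplies no CSF-1, GM-CSF or IL-2 to expand them. Most will die, stay single or stick to tumour spheres, which adds nothing to the count. An occasional one might push a borderline cluster over 30 µm, but they add only 2% to the cells seeded.

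Could the CD45+ fraction carry melanoma cells along with it? Even at 10% contamination, we would add eight tumour cells, yielding about 0.08 of a sphere. That is negligible beside 40.

Finally, tumour cells can aggregate and spheres can fuse during the week, so our count may not be strictly clonal. With equal tumour cell density, undisturbed plates and no leukocyte influence, that happens equally in both groups.

We should therefore expect essentially the same count in both, about 40 spheres per cm², for a ratio near one. Counting noise alone would be roughly six spheres either way for a well of that area, and any direct leukocyte contribution should be well below that. Your expectation of no difference under this assumption is sound.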